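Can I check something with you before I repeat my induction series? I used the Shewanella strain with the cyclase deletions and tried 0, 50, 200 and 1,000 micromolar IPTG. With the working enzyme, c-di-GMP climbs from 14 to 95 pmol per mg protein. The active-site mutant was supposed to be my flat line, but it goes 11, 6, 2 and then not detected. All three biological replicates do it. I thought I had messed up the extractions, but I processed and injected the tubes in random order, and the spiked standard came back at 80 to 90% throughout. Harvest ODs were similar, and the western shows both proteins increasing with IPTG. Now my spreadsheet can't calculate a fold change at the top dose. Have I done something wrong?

No, this looks like a real result. Your randomization, recovery, matched ODs and westerns cover the likely technical problems. A dead cyclase can push a deletion strain's remaining c-di-GMP below detection, so it can't stand in for empty vector as your baseline.

This doesn't happen in every system, so check it in the repeat by adding empty vector at all four IPTG doses. If that stays flat, the decline depends on your protein. If it falls too, look at the vector or induction conditions. Extract three to five times more cells at the top doses, or redissolve in less water, and check that recovery holds.

The explanation depends on the protein's domains, so check those first:

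1. If it also has an intact EAL or HD-GYP domain, my best bet is that you have unmasked phosphodiesterase activity. Mutate that active site too, for example by changing the EAL glutamate to alanine. If that is the whole cause, the double mutant should match empty vector.
2. Even with no such domain, it may be interfering with the remaining enzymes, though the mechanism is uncertain. Cyclases work as dimers, so an inactive subunit could tie up a residual cyclase, or the protein could stimulate a host phosphodiesterase. Try it in an unrelated host such as E. coli, where an effect that needs a specific partner should disappear.
3. Binding at an intact inhibitory site (I-site) is less likely, since denaturing extraction normally releases bound nucleotide and you measure the total. An additional I-site mutation would test its involvement if the first two don't explain it.

The uninduced value of 11 shows that something still makes c-di-GMP. If every intact cyclase is deleted, look for pseudogenes with a complete GGDEF domain beyond the premature stop. These sometimes remain active, which you can test by deleting them.

In the spreadsheet, record the top dose as below the detection limit, without substituting zero. Convert that limit to pmol per mg for those samples and report a bound. For example, a limit of 1 would mean a greater than 11-fold drop from uninduced. Check that the value of 2 is above your quantification limit, too. I'd plot absolute amounts with the limit marked, which needs no fold change. If you want one, divide by empty vector at the same dose, since dividing by the mutant would inflate it.

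Your roughly sevenfold rise over uninduced with the working enzyme still stands, and it depends on an intact active site.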